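Neurons recorded while a monkey chooses between juices can be grouped by their responses, to estimate how many variables they encode. The best-scoring grouping tends to give too few, probably in part because correlated variables merge into one cluster. Any tally runs low when distinct things fall inside a single counted object.

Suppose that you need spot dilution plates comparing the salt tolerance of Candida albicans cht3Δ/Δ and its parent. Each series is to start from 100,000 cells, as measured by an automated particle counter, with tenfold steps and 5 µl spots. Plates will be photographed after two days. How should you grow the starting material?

Here the cells correspond to the variables, and each particle to a merged cluster, although the joining is physical. In YPD broth, at 30°C or 37°C, this chitinase mutant remains in chains. The counter would register each once, so mutant spots would receive extra cells, which could hide a sensitivity to salt.

A neural count can be cross-checked by another analysis, but a spot needs the right cells in it from the start. Use the fact that the defect depends on growth conditions and has not been evident on nutrient-poor agar. Treat both strains identically.

1. Streak on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) and grow at 30°C for 24 hours.
2. Restreak on fresh Winge agar for 14 hours at 30°C.
3. Collect directly, wash and resuspend in PBS, without a liquid subculture.
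4. Examine a few hundred particles per strain, since the evidence for separation is qualitative.
5. If cells per particle are similar, count, dilute and spot.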